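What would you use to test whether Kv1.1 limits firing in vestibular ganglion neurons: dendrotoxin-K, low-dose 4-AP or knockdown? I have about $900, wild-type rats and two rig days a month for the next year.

I would use dendrotoxin-K. It is selective for Kv1.1-containing channels, makes each neuron its own control and should fit your budget if animals are covered separately.

1. Get a quote for about 70 to 100 micrograms, ideally split among small dry vials, and reserve money for a replacement. Even frozen aliquots may lose potency within weeks, so dissolve one vial at a time and group your rig days if you can. Freeze dated, single-use aliquots at 100 micromolar in low-binding tubes at -80 °C. Shelf life is uncertain, so aim to use them within about four weeks. At 100 nM, 5 ml uses about 3.3 micrograms, so use a small bath or local perfusion.
2. Record from dissociated neurons within a narrow age range, since firing patterns change during development. Use perforated patch if you can, and include 0.1% BSA in both control and toxin solutions.
3. From about -60 mV, give 500 ms current steps in 10 to 50 pA increments. Collect five stable baseline minutes, apply 100 nM for five to ten minutes, and repeat from the same potential.
4. Make spike count at twice baseline rheobase your main outcome, and also measure rheobase and input resistance. Classify cells as transient or sustained beforehand, because transient cells should change most.
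5. Aim for 10 to 15 treated cells and similar numbers of interleaved vehicle controls from at least five or six rats, accounting for animal in the analysis. Washout is poor, so use a fresh coverslip after each application.

At two or three good cells a day, that takes roughly half your rig time. More spikes and a lower rheobase would show that Kv1.1-containing channels limit firing, although these may be heteromers. Before trusting a weak or absent effect from older stock, test it on a known responder, such as Kv1.1-expressing cells, or repeat with fresh toxin. If nothing changes, try 100 nM alpha-dendrotoxin. A response would point to Kv1.2 or Kv1.6, provided your dendrotoxin-K is active.

Use 4-AP at 30 to 100 micromolar to rehearse cheaply on your first day, but it also blocks Kv3 and other Kv1 channels, so it cannot identify the subunit. Knockdown is better for studying long-term loss of Kv1.1, but delivery and validation would probably exceed $900, and days in culture can themselves alter firing.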